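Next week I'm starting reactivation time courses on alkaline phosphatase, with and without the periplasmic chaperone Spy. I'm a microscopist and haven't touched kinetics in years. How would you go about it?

I'd unfold the enzyme, dilute it into buffer with or without Spy, and assay timed aliquots with p-nitrophenyl phosphate (pNPP). There are two clocks: each short assay gives a slope measuring active enzyme, and those slopes plotted against refolding time give your reactivation curve. Assuming it's E. coli PhoA, these are reasonable starting conditions.

1. Practise with native enzyme. Follow absorbance at 405 nm for one or two minutes in 1 mM pNPP and Tris at pH 8, using a few nanomolar enzyme. Check that doubling the enzyme doubles the slope.
2. Unfold about 20 µM subunits in 6 M guanidinium chloride for a couple of hours, and confirm that activity is gone. Leave out reductant initially, since PhoA needs its disulfides and reforming them adds another slow step.
3. Dilute 100-fold, mixing immediately, into 50 mM Tris at pH 8, 50 mM NaCl, 1 mM magnesium chloride and 10 to 20 µM zinc chloride at 25 °C. Have Spy already present at 0, 0.4, 1 and 4 µM. Avoid phosphate, including PBS, which inhibits the enzyme, and EDTA, which strips its metals.
4. Assay 10 µL in 190 µL of substrate at about 1, 5, 10, 20, 40, 60, 120 and 240 minutes, and overnight. Stagger the starts or use a multichannel pipette.
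5. Run native enzyme with the same residual guanidinium, with and without Spy, as your 100% references. Include Spy alone, since it may carry host phosphatase, and BSA in place of Spy to check for nonspecific protection.
6. Plot percentage recovery against time and report the plateau and half-time from three independent runs. A lag is plausible because the subunits must dimerise, so don't force an exponential fit.

Spy may slow reactivation while improving the final yield, so keep that overnight point. Keep salt constant too, as Spy binding is strongly electrostatic. If recovery is poor everywhere, vary zinc and enzyme concentration first, then try acid unfolding. If it drops only at high Spy, one possibility is that Spy is holding folded subunits that dimerise after dilution. Check by recording the overnight sample's assay for 30 to 60 minutes, since upward curvature would suggest that the short read misses recoverable enzyme.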